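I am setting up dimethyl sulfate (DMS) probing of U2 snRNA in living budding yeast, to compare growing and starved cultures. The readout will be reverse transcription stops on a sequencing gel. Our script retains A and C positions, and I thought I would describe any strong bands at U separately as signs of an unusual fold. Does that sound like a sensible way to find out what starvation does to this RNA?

Change the script so that it saves U and G stops, and hold off on the unusual fold. In human telomerase RNA overexpressed in HEK293 cells, reproducible DMS stops at uridines often coincide with pseudouridines, probably because that base is more reactive. Labs differ in what they find, and yeast is another system, so this is a reason to check your RNA.

List the stops that exceed an untreated control in at least three experiments, and compare the uridines with known U2 modification sites. Then collect DMS-free RNA from both cultures. Run each with and without the carbodiimide CMCT, beside a CMCT-treated unmodified U2 transcript. Follow with four hours in pH 10.4 carbonate at 37 °C, which leaves adducts on pseudouridine while removing them from G and U, and then do primer extension.

Call a site a probable pseudouridine only when the stop is exclusive to CMCT-treated yeast RNA. Meanwhile, show the U bands in both profiles as candidates for modification, and base your folding comparison on A and C.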